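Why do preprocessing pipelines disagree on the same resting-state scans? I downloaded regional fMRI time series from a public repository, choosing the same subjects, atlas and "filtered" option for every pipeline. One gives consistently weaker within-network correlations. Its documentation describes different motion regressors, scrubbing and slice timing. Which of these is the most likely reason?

Hold off on ranking those, because matching labels don't guarantee matching processing. ABIDE distributes NIAK series that are identical with and without the filter option, alongside three pipelines whose band-pass did run. A fault like that would mix a filter effect into your pipeline effect.

Download both variants from every pipeline and calculate max(abs(filtered − unfiltered)) per subject. If you get zero, you have the same data twice. Next, view the power spectra, setting the frequency axis from each site's repetition time. A 0.01–0.1 Hz filter should leave little power well above 0.1 Hz. Trust that edge, since detrending alone can lower the other.

Now repeat your comparison using verified unfiltered series throughout. For each subject and network, calculate the pipeline gap in z = arctanh(r), and subtract it from the original gap. Report that change first.

Limited evidence suggests that a skipped filter accounts for several hundredths in z, so don't expect it to explain a dramatic deficit. Test your three candidates individually on whatever remains. If the spectra already show matching filters, start those tests straight away.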